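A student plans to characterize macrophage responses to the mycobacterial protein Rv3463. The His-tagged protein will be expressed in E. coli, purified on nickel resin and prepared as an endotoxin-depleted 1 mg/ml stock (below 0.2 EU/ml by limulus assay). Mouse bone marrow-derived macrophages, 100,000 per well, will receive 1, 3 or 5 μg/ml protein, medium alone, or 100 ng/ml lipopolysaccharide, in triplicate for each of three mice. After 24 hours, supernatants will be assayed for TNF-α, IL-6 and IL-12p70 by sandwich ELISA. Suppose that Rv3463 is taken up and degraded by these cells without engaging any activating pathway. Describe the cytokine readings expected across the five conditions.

If Rv3463 activates nothing, any response in its wells would have to come from something accompanying it. The obvious candidate in an E. coli preparation is lipopolysaccharide, so it helps to work out the dose. Your highest protein concentration is a 200-fold dilution of the stock, leaving less than 0.001 EU/ml. At roughly 0.1 ng per EU, that is below about 0.1 pg/ml, a millionth of your positive control. These macrophages generally need roughly tens of pg/ml or more for appreciable cytokine release. The limulus assay would have to underestimate contamination by around a hundredfold or more to matter, and nothing here suggests that it does.

Bacterial lipoproteins are another possibility, since they stimulate TLR2 and escape the limulus assay. Their level is unmeasured, but nickel purification, endotoxin cleanup and a 200- to 1,000-fold dilution all work against substantial carryover. They would be worth investigating after an unexpected response, but are not a reason to predict one.

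The protein itself amounts to at most about 1 μg in an assumed 200 μl well, far less than the serum protein in ordinary culture medium. Macrophages continually ingest and degrade such material without releasing inflammatory cytokines.

You should therefore expect medium alone and all three Rv3463 doses to give indistinguishable readings, low or below detection for TNF-α, IL-6 and IL-12p70, with no dose trend. Only lipopolysaccharide should produce a clear response, with TNF-α and IL-6 roughly in the ng/ml range. Its IL-12p70 response will probably be much smaller, roughly tens to a few hundred pg/ml, and may be near the detection limit without interferon-γ priming.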